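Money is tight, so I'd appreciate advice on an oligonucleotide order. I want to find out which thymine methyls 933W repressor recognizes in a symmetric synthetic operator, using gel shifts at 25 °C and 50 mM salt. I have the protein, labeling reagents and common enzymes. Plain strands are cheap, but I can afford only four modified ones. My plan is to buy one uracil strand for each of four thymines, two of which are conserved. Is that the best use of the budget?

Buy uracil strands for the two conserved positions, and reserve the other two purchases for 5-methylcytosine at those positions. Four uracil strands would tell you which substitutions change affinity, but any that did little would leave your recognition question unanswered.

That risk is real for your protein. Under your conditions, one conserved thymine can become uracil with only a slight loss of affinity, even though the bound half-site turns extremely hypersensitive to DNase I. The same position binds over five times more weakly as C:G, and recovers completely when the cytosine is methylated. This is established for that one position, so let your own titrations direct the spending.

1. Order the native duplex and the two uracil strands, altering just one half-site in each. Uracil pairs with adenine, so the native complementary strand serves for all of them.

2. Measure each Kd against the native site.

3. Wherever uracil has little effect, order a 5-methylcytosine strand, a plain cytosine strand and one complement with guanine opposite. Only the first counts against your modified allowance.

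4. Titrate the C:G and 5-methyl-C:G duplexes next to each other. A clearly lower Kd with the methyl is evidence for recognition. Stop short of calling it a direct contact, since the methyl may act through base stacking or helix shape.

5. For a look at the complexes without buying more modified DNA, you can footprint the thymine, uracil and methylcytosine duplexes. Label one strand of each at one end, and run DNase I digests with no repressor and with enough to saturate. Protection over the unaltered half-site shows that repressor is present. Differences between duplexes seen only in the repressor lanes indicate that the complex has changed.

Spend money on the two nonconserved thymines only if some remains after step 3.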